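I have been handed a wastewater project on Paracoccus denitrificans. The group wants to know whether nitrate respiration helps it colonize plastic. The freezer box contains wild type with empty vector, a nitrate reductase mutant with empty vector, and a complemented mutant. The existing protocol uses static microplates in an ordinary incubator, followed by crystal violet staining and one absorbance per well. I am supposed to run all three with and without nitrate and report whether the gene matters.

Every strain in this box carries a plasmid. That matters because an empty vector can thicken the ring at the air–liquid interface, while I would expect nitrate to act mostly on the oxygen-starved bottom. If the bottom supplies a tenth of the stain, tripling it raises the total by just 20%. I could wrongly dismiss the gene. I don't know whether Paracoccus reacts to vectors this way, so I need to look.

First I will get the plasmid-free wild type and mutant. They test the gene directly and expose any shift caused by the vector or antibiotic. All five strains will grow with and without nitrate, at 200 µL per well in detachable flat-bottom strips. I am choosing the bottom response as my primary measure now.

The essential step comes after staining and drying. I will photograph each strip from the side and below and score both regions before solvent erases the distinction.

If the rings are modest and similar, whole-well extraction will do. If they dominate or vary, I will place 50 µL of 30% acetic acid on each bottom, avoiding the walls, and leave it covered and unshaken for 15 minutes. All of it then goes into 50 µL of solvent in a fresh plate. The remaining wall stain gets 250 µL for 15 minutes, from which I transfer 100 µL.

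I will read both at 590 nm against identically handled blanks. Each amount is corrected absorbance times dilution factor times extraction volume, so I multiply by 2 × 50 for bottoms and 1 × 250 for rings. Then I can compare nitrate responses between strains for bottom, ring and total.

This split extraction is unvalidated. My pilot must show cleared bottoms, intact rings, and sums matching parallel wells extracted whole. Failing that, I will quantify bottoms by imaging. I will also measure nitrite to confirm complementation independently.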